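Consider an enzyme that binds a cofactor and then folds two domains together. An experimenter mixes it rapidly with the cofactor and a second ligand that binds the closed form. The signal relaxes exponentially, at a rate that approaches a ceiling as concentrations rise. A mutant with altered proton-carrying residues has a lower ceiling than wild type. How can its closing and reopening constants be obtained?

Begin with the events behind the signal. For cofactor A, trapping ligand L and closed enzyme F, they are:

E + A ⇌ EA ⇌ FA ⇌ FAL ⇌ FAX + H⁺

Only the two binding steps speed up with concentration. At saturation, neglecting reversal, the mean time to reach FAX is

τ = 1/k_close + 1/k_chem,

where k_chem describes the bound trap's chemistry. If the mutation makes k_chem small, completion occurs at roughly k_chem. The data still saturate and look exponential, but the ceiling underestimates closure.

Now observe that EA ⇌ FA does not contain L. Changing the trap can change k_chem, but it must leave closing and reopening untouched. The procedure follows from this.

1. Select traps with different chemistry. For an alcohol dehydrogenase, use pyrazole (deprotonation and adduct formation), trifluoroethanol (deprotonation only) and caprate (already ionized).

2. Mix enzyme with A plus L, varying both, and follow closure through tryptophan fluorescence. Treat wild type alike.

3. Fit k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]). Here K_A and K_L are half-saturation constants, and K_ia describes cofactor dissociation. Omit the K_ia term if it is undetermined, and use a hyperbola if L has no effect.

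4. Compare k_lim and k_lim/K_A between proteins. A large loss unique to one trap implicates its chemistry.

5. Follow the released H⁺ with phenol red. A matching slow rate that increases with pH supports limiting deprotonation.

6. Because k_lim combines several steps, extract closing and reopening by numerically integrating the scheme and fitting all the fastest trap's curves together, with separate fluorescence factors for each species. Check the implied dissociation constants against steady-state values.

One trap alone may fit equally well with the slow step before or after its binding, so discard models that need very different closure constants for different traps. The estimates remain conditional on traps binding after closure, and the fastest trap may still add some delay.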